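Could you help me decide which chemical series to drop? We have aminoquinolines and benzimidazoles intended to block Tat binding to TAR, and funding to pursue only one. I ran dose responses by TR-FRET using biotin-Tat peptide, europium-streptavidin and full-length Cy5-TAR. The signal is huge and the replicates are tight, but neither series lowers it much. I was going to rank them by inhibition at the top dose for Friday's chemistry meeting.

Keep both series until you know that your signal can be displaced. Streptavidin on either partner, and full-length TAR, can give bright nonspecific signal that makes good inhibitors look weak.

Check that bulge-deleted RNA and arginine-substituted peptide each bring the 665/615 nm ratio toward background. Unlabeled wild-type partners should compete, while unlabeled mutants should not.

If those checks fail, rebuild with FLAG-Tat peptide, europium anti-FLAG and a short Cy5 hairpin, accepting the weaker signal. Once that passes, repeat both sets of dose responses and choose your series from those.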